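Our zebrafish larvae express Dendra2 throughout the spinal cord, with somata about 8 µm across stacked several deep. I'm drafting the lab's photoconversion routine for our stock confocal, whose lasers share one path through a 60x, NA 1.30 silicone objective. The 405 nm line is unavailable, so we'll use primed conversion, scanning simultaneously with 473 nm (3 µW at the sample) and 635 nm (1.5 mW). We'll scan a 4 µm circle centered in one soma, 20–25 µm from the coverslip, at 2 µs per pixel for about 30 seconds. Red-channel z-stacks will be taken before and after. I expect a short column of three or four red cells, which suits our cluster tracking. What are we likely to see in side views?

The axial extent of labeling depends on how much conversion occurs above and below the scanned plane. Because the lasers share one path, their cones overlap throughout the tissue, which might suggest a column. Overlap alone is insufficient, however, since the dose at each depth also matters.

At NA 1.30 in tissue, the limiting half-angle is about 70°. Even allowing only 45° for an underfilled pupil, the beam radius is about 8 µm at the center of the next soma, 8 µm away. Light delivered to a circle of radius 2 µm is spread there over roughly sixteen times the area. Scanning a large field would cancel this dilution, but scanning such a small circle preserves it.

Primed conversion also requires blue absorption followed by red absorption within the intermediate's lifetime. Below saturation, the rate follows the product of the two intensities, so it falls more steeply still. The intermediate's millisecond lifetime and any saturation of the red step would weaken that advantage, but even a purely linear response leaves the neighbor's center with only several percent of the focal dose. Thirty seconds could allow faint conversion to accumulate at its nearest edge, but comparable labeling two cells away is implausible.

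Aberration is unlikely to change this, since silicone immersion closely matches tissue and the depth is only 20–25 µm. The readout should also be fair to all the cells, as axial resolution of about a micrometer easily separates 8 µm somata, and attenuation across adjacent layers is modest. Freely diffusing Dendra2 will fill the target cell but will not cross its membrane.

Side views should therefore show one bright red soma, possibly with its processes and faint signal in immediate neighbors. To label a cluster of three or four, the routine should refocus and convert each soma separately.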